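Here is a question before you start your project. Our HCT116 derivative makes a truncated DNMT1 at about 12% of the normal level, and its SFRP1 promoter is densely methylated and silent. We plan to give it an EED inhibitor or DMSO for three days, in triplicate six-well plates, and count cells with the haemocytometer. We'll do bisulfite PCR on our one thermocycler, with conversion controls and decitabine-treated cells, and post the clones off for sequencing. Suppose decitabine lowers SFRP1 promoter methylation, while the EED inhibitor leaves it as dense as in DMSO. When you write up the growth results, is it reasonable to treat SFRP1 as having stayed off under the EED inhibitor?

Dense promoter methylation usually goes with silence, and blocking Polycomb alone often fails to reactivate such genes, so SFRP1 may well stay off. Your conversion controls address falsely high methylation from incomplete conversion, and the decitabine result shows that the assay can detect a loss. I would accept that the EED inhibitor caused no large demethylation.

The difficulty is whether that methylation means the same thing in both arms. You know it accompanies silence in untreated cells, where PRC2 is working. An EED inhibitor reduces H3K27 methylation, removing a separate layer of repression, and any resulting transcription need not involve a change in DNA methylation. Decitabine acts on DNA methylation directly, so it does not validate bisulfite sequencing as a readout of this other route.

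Your cell line makes that harder to dismiss. DNMT1 associates with repressive chromatin proteins as well as maintaining methylation, and with a truncated form at 12% of normal, silencing may lean more heavily on Polycomb than it does in parental HCT116. That is a mechanistic guess, but nothing in the proposed measurements excludes it. Three days may be too short for the inhibitor's full effect, yet it allows enough divisions to dilute the histone mark appreciably. A modest set of clones could also miss a small, demethylated, expressing population.

Since SFRP1 antagonizes Wnt signalling, re-expression could matter to how you explain the counts. Checking is within reach of your one thermocycler: take RNA from the counted wells on day three and run intron-spanning endpoint RT-PCR for SFRP1 and a housekeeping transcript, using the decitabine-treated cells as the expected positive.

Methylation alone leaves a real risk of missing reactivation by this particular drug. Describe the promoter as having remained methylated, and say that SFRP1 stayed off only if its transcript is undetectable while the positive control amplifies.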